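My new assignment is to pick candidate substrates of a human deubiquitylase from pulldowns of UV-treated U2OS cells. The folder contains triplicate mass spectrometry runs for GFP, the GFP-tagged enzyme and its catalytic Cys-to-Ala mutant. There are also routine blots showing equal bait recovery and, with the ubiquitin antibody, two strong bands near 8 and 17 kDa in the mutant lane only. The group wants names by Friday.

Those two small bands look like mono- and di-ubiquitin, so the mutant may be plugged and unable to bind substrates. Demanding enrichment over wild type could therefore throw my answer away. I will lead with wild type versus GFP, at twofold enrichment and 5% false discovery rate, and add any mutant-versus-GFP hits. Proteins consistently recovered by wild type but missing from the mutant go first on Friday. The blot only suggests blockage, and binding does not prove catalysis, so I will propose testing those candidates with recombinant enzyme.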